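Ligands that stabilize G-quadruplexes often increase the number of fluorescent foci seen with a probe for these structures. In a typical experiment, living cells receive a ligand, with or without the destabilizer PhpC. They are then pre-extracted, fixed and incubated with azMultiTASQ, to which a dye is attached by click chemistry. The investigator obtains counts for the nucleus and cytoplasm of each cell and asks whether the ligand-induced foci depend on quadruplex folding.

Each count arises from a background of foci together with whatever the ligand adds, and PhpC can change both. In this preparation it may raise the background by about half in the nucleus and four- to fivefold in the cytoplasm, for unknown reasons. Comparing the combined treatment with ligand alone mixes that rise with any suppression, and the two can cancel.

Four conditions separate these effects: vehicle (V), ligand (L), PhpC (P) and PhpC followed by ligand (PL). Apply 20 µM PhpC for one hour before a further four hours with a low, effective ligand dose. For each compartment and independent experiment, use mean counts to calculate

R = (PL/P)/(L/V).

Suppression requires a clear ligand response and R below one, assessed by testing log R across experiments. Because elevated backgrounds compress ratios, PL − P should also fall short of L − V, and counts must remain unsaturated. A nonsignificant difference between PL and P is insufficient.

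The supporting evidence is preliminary, and PhpC can lower the signal with other probes. Always measure and report P/V.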